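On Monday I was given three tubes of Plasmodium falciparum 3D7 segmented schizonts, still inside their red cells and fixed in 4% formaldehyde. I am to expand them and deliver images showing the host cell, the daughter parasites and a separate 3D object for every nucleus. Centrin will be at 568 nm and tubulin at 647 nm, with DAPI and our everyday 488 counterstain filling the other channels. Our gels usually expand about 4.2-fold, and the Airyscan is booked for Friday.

With no room for a membrane dye, the counterstain has to draw the outlines. The decision that matters most is therefore what I dissolve the working dilution of DyLight 488 NHS ester in. Plain PBS looks sensible, since albumin offers the ester competing amines, but it would mostly give me rhoptries and centriolar plaques. With 3% BSA in the same solution, I should get the red cell membrane, each parasite's plasma membrane and the nuclear envelopes. I can't count on leftover blocking solution to do this.

Here is my order of work.

1. I'll anchor, embed, denature and expand the intact cells, and measure the actual expansion.
2. I'll shrink the gels back in PBS, block for 30 minutes with 3% BSA, apply both primaries and wash.
3. I'll make one mix in 3% BSA/PBS, holding the secondaries, DAPI and 10 µg/mL ester.
4. The gels will rock gently in it under foil for 2.5 hours at room temperature.
5. They will get three washes of 10 minutes in PBS with Tween-20, followed by water to re-expand.
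6. I'll image with a 0.25 µm step and put the diluent in every filename.
7. I'll subtract the ester channel from DAPI, because DNA signal alone can run together between neighbours. Then I'll make surfaces with an automatic threshold and look through them for wrongly joined or divided nuclei.

If anyone wants volumes, I'll divide by the expansion factor cubed, which is about 74 if I measure 4.2. Those will still be volumes of DNA staining.

The support for this is modest and qualitative, so two pieces of the first gel go ahead of the rest, one in each diluent. I want to see a host outline, daughter boundaries and nuclear rims in single slices of the BSA piece, whether or not it is dimmer. I also want nuclear centres to survive subtraction. Since nobody knows why BSA has this effect, my legend won't claim lipid specificity.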